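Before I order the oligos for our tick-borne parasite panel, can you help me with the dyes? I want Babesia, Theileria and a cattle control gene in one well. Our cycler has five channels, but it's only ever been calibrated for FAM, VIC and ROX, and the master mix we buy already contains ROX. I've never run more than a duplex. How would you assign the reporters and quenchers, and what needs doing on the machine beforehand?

I'd put Babesia on FAM, Theileria on VIC and the cattle control on Cy5, leaving ROX as the passive reference. That gives the parasites your established channels and keeps the abundant control spectrally well away from them. Check first that your cycler has a Cy5 filter.

Use dark quenchers throughout: BHQ-1 for FAM, BHQ-2 or BHQ-3 for Cy5, and the supplier's nonfluorescent quencher for VIC. HEX with BHQ-1 is a cheaper substitute that usually reads well as VIC. If a published probe uses MGB, keep it, because its melting temperature depends on it.

Beforehand, run the manufacturer's Cy5 calibration plate, update any overdue background and dye calibrations, and set ROX as the reference and the quencher to nonfluorescent. If Cy5 isn't possible, put the control on ROX with BHQ-2, buy a ROX-free mix and turn off passive referencing.

Start with 400 nM parasite primers and 200 nM probes, limiting the cattle primers to about 100 nM so they don't exhaust the reaction. Run each assay alone with all channels recording to check bleed-through, then compare singleplex and triplex dilutions in cattle DNA. They should agree within about one cycle, including a weak parasite alongside a strong one.

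Before ordering, check each probe against the other genus, since their 18S genes are similar enough to cross-react.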